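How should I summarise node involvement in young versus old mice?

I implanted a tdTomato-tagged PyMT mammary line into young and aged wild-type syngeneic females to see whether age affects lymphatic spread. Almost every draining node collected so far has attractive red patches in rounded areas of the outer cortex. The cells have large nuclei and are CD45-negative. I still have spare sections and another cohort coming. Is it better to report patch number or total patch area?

Those rounded cortical areas sound like B-cell follicles. Their follicular dendritic cells have large nuclei, lack CD45 and can hoard tdTomato in immunocompetent mice without any spread, so both summaries could mislead.

Stain your spares for IgD to outline follicles and CD21/35 to show the networks. Drop all web-like red signal following them, then measure only whole, nucleated cells with red-filled cytoplasm. Compare ages at equal primary tumour size. This has been characterised in just one model, but the overlay will show whether it applies to yours.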